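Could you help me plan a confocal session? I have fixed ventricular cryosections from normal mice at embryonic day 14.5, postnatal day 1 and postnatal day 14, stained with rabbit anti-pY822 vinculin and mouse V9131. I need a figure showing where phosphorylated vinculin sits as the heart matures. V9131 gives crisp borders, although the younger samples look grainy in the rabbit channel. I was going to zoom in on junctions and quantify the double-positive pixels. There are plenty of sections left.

The graininess in your younger hearts is probably the signal you came for. At those ages, pY822 lies mostly in cytoplasmic puncta that V9131 fails to label, possibly because phosphorylation alters vinculin's shape. Counting double-positive pixels would lose most of it, and switching to V4505 would not help.

1. Stain fresh sections for pY822, alpha-actinin and N-cadherin, and draw myocyte and junction regions from the latter two.
2. Capture complete cells at high magnification in single optical planes.
3. Include newborn Y822F heart if available, where authentic puncta disappear. Otherwise, use phosphatase treatment and another pY822 antibody, accepting that these are less decisive.
4. Set thresholds on negative controls, subtract background, and measure pY822 throughout the myocytes. Expect abundant signal at your first two ages and little at day 14.
5. For location, divide average junctional intensity by average cytoplasmic intensity. Values above one indicate junctional enrichment.

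In the figure, show each channel, the merge, and insets running from interior to border. Include your V9131 co-stain, and explain that scant overlap is expected because the antibodies report different pools.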